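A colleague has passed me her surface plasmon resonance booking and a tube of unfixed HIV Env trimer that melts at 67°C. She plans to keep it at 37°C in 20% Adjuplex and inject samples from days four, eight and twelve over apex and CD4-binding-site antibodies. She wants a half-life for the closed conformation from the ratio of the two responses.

Adjuplex is carbomer-lecithin, and her first sample comes on day four. That adjuvant can erase detectable binding to even heat-stable unfixed Env within three days, whereas saponin leaves roughly half after a week. Both epitopes go together, so her ratio could be noise divided by noise. I'll sample at 0, 2, 6, 12, 24, 48 and 72 hours and express each antibody's response as a percentage of its own untreated starting value. The evidence is limited and our detection limit may differ, so I'll check the loss on native gels.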